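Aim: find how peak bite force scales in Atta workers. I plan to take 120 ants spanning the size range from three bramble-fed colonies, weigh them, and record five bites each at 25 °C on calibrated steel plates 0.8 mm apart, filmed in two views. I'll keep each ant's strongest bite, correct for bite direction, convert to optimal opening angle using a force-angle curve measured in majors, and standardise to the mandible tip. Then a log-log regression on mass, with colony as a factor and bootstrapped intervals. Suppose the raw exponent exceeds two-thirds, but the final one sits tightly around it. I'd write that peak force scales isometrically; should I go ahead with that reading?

Since the corrections change the biological conclusion, I want to know which could move the slope. Bite direction and conversion to the tip rest on each ant's filmed geometry, so neither worries me much. The best of five bites may underestimate capacity, but that alters the exponent only if effort varies with size. Temperature, diet and colony are accounted for.

The opening-angle correction is different. A gap of 0.8 mm is modest for a major but approaches the head width of a small worker. Small ants therefore bite at much wider angles and probably receive the largest upward corrections, which flattens the slope. Some correction is justified, so I would not trust the raw exponent either.

However, borrowing the majors' curve assumes that all workers share the same optimal angle and lose force similarly away from it. That depends on relative fibre length, muscle attachment and joint leverage, any of which may differ across such polymorphic workers. The analysis thus partly assumes the similarity it is meant to test. As a rough illustration, overcorrecting the smallest ants by 50 percent across a thirtyfold mass range would lower the exponent by about 0.12, enough to turn 0.79 into 0.67.

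A tight interval does not reassure me, because every bootstrap sample inherits the same curve. Landing on the theoretical value is suggestive, but a modest systematic error could put it there.

I would hold off on claiming isometry and add one check: measure force against angle in small and medium workers using adjustable gaps, including narrower ones, then recompute the exponent with size-appropriate curves. If the normalised curves coincide, the reading stands. I am confident that the result is sensitive to this assumption, though unsure whether the correction is actually hiding positive allometry.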